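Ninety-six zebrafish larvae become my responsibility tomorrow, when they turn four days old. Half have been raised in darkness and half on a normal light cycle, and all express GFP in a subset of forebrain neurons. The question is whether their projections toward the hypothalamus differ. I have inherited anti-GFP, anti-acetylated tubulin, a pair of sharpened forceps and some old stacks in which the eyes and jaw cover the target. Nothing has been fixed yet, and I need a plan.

The detail that matters is that nearly a hundred brains must come out and I can still choose the fixative. Paraformaldehyde would commit me to about eight hours with those forceps. After trichloroacetic acid (TCA), a short collagenase treatment makes the bodies crumble and leaves the brains whole, probably because TCA does not cross-link the connective tissue. I cannot count on that once the larvae have been in paraformaldehyde.

Tomorrow I will anesthetize both groups and put them, separately, into 2% TCA in PBST, meaning PBS plus 1% Triton X-100. They can stay at 4°C overnight before several PBST washes.

Neither the recovery rate nor the best enzyme type and temperature is established, so I will fix some spare siblings too. I will digest those at room temperature for 10, 15 or 20 minutes and see what fraction yields whole brains. Broken brains will mean that I should cut the time.

For the main batch, I will rock the larvae in collagenase at 1 mg/mL in PBS and watch them throughout. At the first sign of bodies coming apart, and no later than 20 minutes, I will wash several times with PBST. Gentle swirling in a Petri dish of PBST should then separate eyes and brains from the debris. Many brains will keep their spinal cords.

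Next comes an hour of blocking in PBST with 5% normal goat serum and 2% bovine serum albumin. Both primaries go on at 1:1,000 overnight at 4°C, followed by washes and secondaries at 1:500 for a second night at 4°C. The anti-GFP is essential because I cannot rely on native fluorescence after TCA. Any antibody added later will need a paraformaldehyde control, since some antigens fare badly.

I will mount in PBS in electrical-tape wells just deep enough for the coverslip to roll each brain over. Bright-field anatomy will look vague, so I will use fluorescence to confirm unbroken tracts and an attached hypothalamus before comparing groups.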